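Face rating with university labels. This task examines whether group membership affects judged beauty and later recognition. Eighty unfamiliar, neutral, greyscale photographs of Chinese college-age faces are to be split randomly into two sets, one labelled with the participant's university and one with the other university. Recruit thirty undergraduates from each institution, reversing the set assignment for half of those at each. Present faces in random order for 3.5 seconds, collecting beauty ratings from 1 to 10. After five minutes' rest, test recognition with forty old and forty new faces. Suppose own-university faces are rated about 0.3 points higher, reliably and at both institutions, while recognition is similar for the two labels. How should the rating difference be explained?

The first possibility to consider is that one set simply contains more attractive faces. Reversing the assignment deals with this, because each photograph appears equally often as an own-university and an other-university face, so differences between the sets cancel. Random presentation likewise keeps fatigue and practice from favouring either label. If one university's name were merely more prestigious, both groups would tend to favour that name, whereas here each favours its own.

Similar recognition does not weaken the rating result. Beauty was judged before the memory test, and a label can shift an evaluation without making a face easier to remember. The recognition data simply give no indication of an accompanying memory advantage.

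What differs systematically between the conditions is whether the person pictured is said to share the viewer's university. The rating difference is therefore best explained as modest in-group favouritism: labelling a face as a member of one's own group raises its judged beauty by about 0.3 points on the ten-point scale.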